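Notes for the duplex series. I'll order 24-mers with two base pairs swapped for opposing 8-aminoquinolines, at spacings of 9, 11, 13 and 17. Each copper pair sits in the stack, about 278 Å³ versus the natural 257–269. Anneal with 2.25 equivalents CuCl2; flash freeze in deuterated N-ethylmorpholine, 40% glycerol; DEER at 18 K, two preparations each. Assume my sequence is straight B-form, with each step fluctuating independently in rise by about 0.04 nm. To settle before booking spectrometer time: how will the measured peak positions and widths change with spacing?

I first wonder whether the copper pairs distort the helix. Their volume is only 3–8% above natural, which even if taken entirely as rise adds roughly 0.01–0.03 nm each, against spans of 3–6 nm. That offset, like any local wobble, is the same in every duplex, so it changes intercepts rather than trends. Copper shouldn't run out, with 2.25 equivalents for two sites.

My longest distance oscillates at about 0.27 MHz, a 3.7 μs period, so I want roughly 8 μs of trace for its width. That is demanding, though deuteration helps. The copper planes are also aligned, so I'll combine field positions or model orientation selection, since the parallel edge alone could shorten apparent distances by about 20%.

With the metals near the axis, I expect no appreciable helical modulation. Taking spacing as the number of steps, peaks should rise linearly at 0.34 nm per step, to about 3.1, 3.7, 4.4 and 5.8 nm. Independent fluctuations add in variance, so standard deviations should grow as the square root of spacing, giving about 0.12, 0.13, 0.14 and 0.16 nm, plus a little label broadening. I'll book the time and plot variance against spacing, expecting a slope near 0.0016 nm² per step.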